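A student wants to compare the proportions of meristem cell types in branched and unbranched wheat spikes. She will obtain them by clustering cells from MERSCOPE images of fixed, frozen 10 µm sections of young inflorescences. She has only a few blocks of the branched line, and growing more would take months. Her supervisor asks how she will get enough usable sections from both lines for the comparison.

1. Should she reserve instrument time for sections that become transparent?

No. That rule comes from animal tissue and could leave her with no cells to cluster. Wheat sections can yield good transcript counts while remaining visible, most likely because their walls withstand protease and detergent.

2. How should she prepare and select slides instead?

She should image DAPI-channel autofluorescence at 10×, bleach for 3–8 hours in 70% ethanol, and reimage with unchanged settings. After hybridizing and embedding, she should digest both lines for one day at 47 °C in clearing buffer containing proteinase K, then hold them without enzyme at 37 °C for one to four days. On the run day, she should look again, bleach another 3 hours if background is high, and confirm DAPI and PolyT staining. Slides qualify when background has dropped and nuclei are easy to distinguish.

3. What should she verify before calculating proportions?

She should examine transcripts per cell, blank barcodes and marker positions, since poor capture can distort cell assignments. The timings have not been optimized and replicates vary, so she should also have spare sections mounted.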